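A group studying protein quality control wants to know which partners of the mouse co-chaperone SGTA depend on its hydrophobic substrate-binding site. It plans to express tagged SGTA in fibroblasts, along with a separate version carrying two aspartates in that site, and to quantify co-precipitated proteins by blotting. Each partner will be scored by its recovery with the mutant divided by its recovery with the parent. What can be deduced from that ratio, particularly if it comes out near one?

Begin with what a band contains. The prey signal P is the sum of bead background B and prey carried by the bait. With recovered bait T, binding per unit of bait is Q = (P − B)/T. The proposed score is R(D) = Q(aspartate mutant)/Q(parent).

A score well below one shows that binding is sensitive to the substitution. A score near one, however, can arise in two ways. The partner may be indifferent to the site, or it may depend on the site and tolerate these particular residues. One ratio cannot separate those cases.

The second case occurs with human TRC40 overexpressed in cultured cells. Groove aspartates reduce binding of most clients but spare golgin-84, perhaps through attraction to its transmembrane histidine. Lysines at the same positions reduce its binding substantially. CASP, which also has that histidine, binds both mutants more than the parent. SGTA need not share this behavior, but the inference from a single ratio holds only if it has no partner like golgin-84.

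We therefore need a second score, R(K) = Q(lysine mutant)/Q(parent), obtained as follows.

1. Put lysines at the same two positions.
2. Express empty vector, parent and both mutants in parallel, and prepare cytosol without detergent or crosslinker.
3. Blot the pull-downs together for bait and each surviving partner, regardless of its sequence. Include a known client to verify that the aspartates weaken binding.
4. Take B from the empty-vector lane, confirm that the parent exceeds it, and calculate both scores across independent repeats.

If either score is reproducibly well below one, binding is sensitive to the site. If both mutants retain the partner above background, with scores near or above one, a different surface is plausible and merits direct mapping. The group should add the lysine construct and classify survivors only when it has both scores.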